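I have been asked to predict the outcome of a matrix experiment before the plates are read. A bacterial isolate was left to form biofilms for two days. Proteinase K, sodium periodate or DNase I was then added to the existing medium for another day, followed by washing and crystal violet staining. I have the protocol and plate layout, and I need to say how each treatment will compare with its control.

My instinct is to write "lower" three times, but absorbance is roughly attached biomass times dye bound per unit biomass. Cutting the scaffold releases cells. Cutting other material might only loosen them, leaving an attached layer that takes up more dye. Protease and periodate could therefore both raise the reading.

The scaffold may be extracellular DNA, even in two-day-old lactic acid bacterial biofilms, and DNase can lower staining in salty spent medium. If DNA holds this isolate together, my forecast is DNase down, with the other two unchanged or up. Evidence for that pattern is limited, loosening is unproven, and many strains do disperse with protease, so I won't predict effect sizes.

To check, I need controls containing each reagent's complete buffer, cell-free blanks, and photographs before dissolving the dye. I will calculate R = (treated − its blank)/(buffer control − its blank) and test both directions. Below one supports a role for the target. Above one calls for attached cell counts before I claim growth. Near one is inconclusive until I confirm reagent activity in that medium.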